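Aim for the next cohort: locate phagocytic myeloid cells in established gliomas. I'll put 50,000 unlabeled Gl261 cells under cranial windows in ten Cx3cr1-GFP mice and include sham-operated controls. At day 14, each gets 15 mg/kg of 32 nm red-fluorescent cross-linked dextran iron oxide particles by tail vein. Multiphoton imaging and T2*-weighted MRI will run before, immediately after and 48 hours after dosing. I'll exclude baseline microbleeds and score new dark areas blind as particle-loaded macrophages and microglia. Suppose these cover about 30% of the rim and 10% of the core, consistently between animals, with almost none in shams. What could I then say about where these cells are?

Let's follow the particles. They circulate, escape through leaky tumour vessels and get taken up by cells. MRI sees iron wherever it ends up, so we first ask whether the darkness could be particles still in blood or lying between cells. Immediately after dosing it will be largely vascular, but 48 hours allows several blood half-lives and ample time for uptake. We also have multiphoton imaging to show whether the red signal has moved into GFP-positive cells.

Could glioma cells or T cells hold the iron instead? To overturn our reading, they would have to carry enough to darken substantial areas by themselves. T cells take up very little dextran-coated iron oxide. Glioma cells can take up some, but macrophages are abundant in Gl261 tumours and much more avid, so they should dominate. A major contribution from unlabelled tumour cells would also show up as widespread red signal outside GFP-positive cells.

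Then we consider delivery, because a phagocyte only loads if particles reach it. The shams illustrate this, since their microglia sit behind an intact barrier and stay unlabelled. Poor core perfusion could exaggerate the rim's advantage, although day 14 Gl261 tumours are generally vascular and leaky. Our immediate scan will show whether particles reached the core, which matters because multiphoton imaging only samples the superficial few hundred micrometres.

So we could say that particle-loaded macrophages and microglia are tumour-associated and concentrated at the rim, where their signal covers about three times the fraction it does in the core. We should report 30% and 10% as dark-area coverage, since iron darkens a region larger than the cells containing it. The map describes phagocytes reached by circulating particles, so it does not count every myeloid cell or separate resident microglia from recruited macrophages.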